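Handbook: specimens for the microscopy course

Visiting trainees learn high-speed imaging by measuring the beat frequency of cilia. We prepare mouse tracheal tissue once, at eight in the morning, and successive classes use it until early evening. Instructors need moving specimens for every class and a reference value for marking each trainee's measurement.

1. Prepare specimens in 150 mM NaCl, 4.15 mM KCl and 10 mM glucose. Ordinary saline would fail by afternoon, and omitting glucose lets beating slow. Extra calcium, magnesium and buffer are unnecessary.
2. Keep them at 37.5 °C for at most twelve hours, because longer holding is untested.
3. Remeasure the reference for each class. Frequency grows by around a third, so a morning answer key would penalize correct evening work.
4. Rehearse the whole day once, checking flow, viability and pH, because little evidence backs this recipe so far.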